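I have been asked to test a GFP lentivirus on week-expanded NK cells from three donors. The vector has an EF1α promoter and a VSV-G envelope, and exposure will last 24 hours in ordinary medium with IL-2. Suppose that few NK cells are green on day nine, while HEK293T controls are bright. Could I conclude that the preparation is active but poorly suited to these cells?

I would be judging delivery in a liquid chosen for growth, and an unfavourable liquid can make a good vehicle look bad. That happens with baboon-envelope (BaEV) vectors, whose NK transduction rises five- to eightfold when methylcellulose brings the medium to 3 centipoise. The thickening may prolong contact with receptors, and it appears to need those receptors to be there.

My vector uses VSV-G, whose receptor is scarce on NK cells, and thickening barely helps that pairing. Thin medium would therefore not be concealing a good result. I will run the test in ordinary medium as written. If only the controls are bright, I will report an active vector that suits NK cells poorly, and recommend changing to BaEV.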